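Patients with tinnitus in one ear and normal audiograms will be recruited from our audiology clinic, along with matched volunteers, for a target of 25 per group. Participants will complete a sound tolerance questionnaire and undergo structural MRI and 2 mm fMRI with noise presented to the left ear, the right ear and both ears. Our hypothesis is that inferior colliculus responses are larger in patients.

The hypothesis will be considered firmly supported only if patients show an increase of comparable size under two definitions of the colliculus. Hand delineation followed by peak averaging is insufficient alone, because it can yield an increase that is absent with a shared template and constant voxels. Delineation seems to be the larger influence and may alter patients' estimates disproportionately, despite careful matching.

1. A rater unaware of diagnosis will delineate each colliculus. We will separately apply one atlas-derived template to everyone.
2. Under each definition, we will extract the top 10% of voxels ranked by condition-specific t-statistics, the top 10% ranked by a single omnibus F-test of all three conditions against baseline, and the full mask as a safeguard against selection bias. This gives six pipelines.
3. The template with F-ranking is prespecified as primary. Comparisons between ears and any connectivity analysis will rely on F-ranked voxels, since condition-specific ranking may sample different locations.
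4. Amplitude, in percent, will be 100 × mean condition coefficient / mean baseline signal over the extracted voxels.
5. One table will show patient and volunteer means, their difference and its confidence interval for all six pipelines, with identical participants and model. We will isolate the effect of delineation by comparing pipelines that share an extraction rule, then isolate extraction within each delineation.
6. We will subtract template from hand-delineated amplitude within participants and test the resulting scores between groups. This supplies the group-by-method test, which a nonsignificant pipeline does not.
7. If pipelines diverge, we will assess group differences in mask volume, alignment quality and temporal signal-to-noise, and overlay the extracted voxels on anatomy to verify their location.

Divergent findings will be published as method-dependent. Since the evidence on this problem is preliminary, we will neither treat the template as ground truth nor apply a correction factor. Convergent findings will be interpreted alongside the questionnaire, because reduced sound tolerance could produce an increase attributed to tinnitus.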